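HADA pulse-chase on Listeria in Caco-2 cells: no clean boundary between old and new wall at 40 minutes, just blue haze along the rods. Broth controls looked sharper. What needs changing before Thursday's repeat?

My best bet is that HADA lingers in the Caco-2 cells and keeps labelling new wall, whereas washout in broth is almost immediate. For Thursday, I'd change these in order:

1. Sharpen the chase. Use the lowest readable dose, trying 250 and 500 µM for 15 to 20 minutes. Wash three times with warm medium, then replace it at 5 and 10 minutes. Include wells with 5 mM D-alanine as a competitor.
2. Sample earlier. Fix at 0, 10, 20 and 40 minutes, since 40 minutes approaches one intracellular generation. Listeria also inserts sidewall material diffusely, so expect the clearest contrast between old poles and new septa.
3. Improve the contrast. HADA bleaches readily and competes with host autofluorescence. Wash well after fixation, focus in another channel and capture HADA first.

If you can fit in a pilot, include uninfected cells with HADA and infected cells without it. Haze only in the former indicates retained dye, while haze in both suggests autofluorescence. Patterns that start crisp and blur against a clean background point to growth.

If the boundary remains vague, add a contrasting probe for the last five to ten minutes, such as alkyne-D-alanine clicked after fixation. Alternatively, label in broth and wash before infecting, which avoids loading the host but only reports on early infection.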